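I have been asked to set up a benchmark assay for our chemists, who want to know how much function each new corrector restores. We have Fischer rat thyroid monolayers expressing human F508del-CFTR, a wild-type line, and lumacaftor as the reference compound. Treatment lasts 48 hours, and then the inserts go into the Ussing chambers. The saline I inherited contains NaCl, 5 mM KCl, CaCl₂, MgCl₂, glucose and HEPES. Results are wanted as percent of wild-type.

There is no phosphate in that saline. Without it, lumacaftor-rescued current in these cells may be only about a quarter of what it would otherwise be. Wild-type current holds up, so dividing by it leaves the whole bias in place. Steady traces and full inhibitor block would not warn me, and the phosphate in the growth medium will not protect the recording. Sodium-coupled phosphate uptake probably helps the mutant channel open, though that mechanism is unproven.

Here is what I need to do.

1. I will put 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ in both baths. They bring 4.9 mM potassium, so the KCl drops to 0.1 mM. I will keep calcium and phosphate in separate stocks, adjust the mixture to pH 7.4 at 37°C, and look for precipitate.
2. I must keep sodium on the apical side, since the enhancement disappears without it. My chloride gradient will therefore use sodium gluconate.
3. I will run corrected, vehicle and wild-type inserts in the same solutions, stimulate with forskolin and potentiator, and finish with CFTRinh-172. The inhibited current is my measure, I, and it includes any activity present before forskolin.
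4. I will report 100 × I(corrected)/I(wild-type), with the vehicle value next to it.
5. I will run sister inserts with and without phosphate at equal potassium, chloride and pH. I expect I(with)/I(without) to be above one for corrected cells and near one for wild-type.

That last step matters because the evidence is thin, the best concentration is unknown, and our compounds may not behave like lumacaftor. For an early look, I can add pH-matched phosphate apically to the old saline, wait about ten minutes, and confirm that any rise is blocked by CFTRinh-172, since phosphate transport can itself carry current.

Any older values get labeled as phosphate-free and probably low. I will remeasure the ones we need instead of scaling them.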